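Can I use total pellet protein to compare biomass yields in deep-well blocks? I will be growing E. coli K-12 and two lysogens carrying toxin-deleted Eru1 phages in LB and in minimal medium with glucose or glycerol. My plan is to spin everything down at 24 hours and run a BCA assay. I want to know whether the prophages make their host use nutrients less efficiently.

You could end up reporting inefficient nutrient use for cells that grew perfectly well and were lost before harvest. Some K-12 lysogens carrying the O104:H4 Stx2a phage or a close relative match their parent's doubling time in plain LB, then lose OD early in stationary phase, ending near 10–30% of its value. Induction and lysis are the probable reason, and protein from lysed cells would largely be discarded with your supernatant.

Start by confirming which phages you have. Eru1 is the outbreak phage's replication type, and toxin-deleted members can be released in large amounts from uninduced K-12. Whether your cultures lose density is a separate question that a phage titer will not answer.

Next, follow OD for the full 24 hours in the blocks you intend to use, with appropriate containment. Run parent and lysogens in triplicate in all three media, and save the exponential starters and final cultures. This step matters most. If a lysogen drops clearly from its maximum while the parent holds, its endpoint is no measure of growth. If it holds equally well, treat that condition as crash-free.

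Then boil 50 μL of each saved sample for 10 minutes. Because stx2a is deleted, run qPCR on another phage gene, alongside gapA:

ΔΔCt = (phage Ct − gapA Ct) at harvest − (phage Ct − gapA Ct) in the starter.

The fold change is 2^−ΔΔCt. Read it as an order of magnitude, with no pass mark attached.

Report falling OD plus a thousands-fold increase as a crash with likely phage lysis. If OD falls and the ratio barely moves, look for clumps or another form of death by microscopy and colony counts.

Judge each medium independently, since a lysogen that crashes in LB can also yield poorly in minimal medium, probably through a separate metabolic burden. Use your BCA endpoint wherever the curve holds, and follow up low values as metabolic when the ratio stays level or fails to track them.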